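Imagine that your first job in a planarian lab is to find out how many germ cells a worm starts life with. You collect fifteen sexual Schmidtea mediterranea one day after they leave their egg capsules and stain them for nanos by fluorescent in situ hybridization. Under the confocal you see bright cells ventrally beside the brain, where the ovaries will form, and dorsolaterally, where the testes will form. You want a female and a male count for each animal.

Stain for piwi-1 as well, and count only nuclei surrounded by both signals in a single optical section. At this age, roughly 60% of the anteroventral nanos-positive cells lack piwi-1 and are probably somatic. Their nanos expression is real, so your controls look fine while your female count runs about 2.5 times too high. The male count is unaffected. Don't switch to klf4l, which labels only a little over half of the female germ cells. These proportions rest on limited evidence, so tally the piwi-1-negative cells separately and check them in your own worms.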